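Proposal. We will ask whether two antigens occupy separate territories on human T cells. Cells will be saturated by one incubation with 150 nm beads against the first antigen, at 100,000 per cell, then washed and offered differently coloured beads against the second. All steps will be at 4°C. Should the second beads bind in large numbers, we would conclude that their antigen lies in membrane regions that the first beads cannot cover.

Review. Readers may worry that the beads will drive the antigens into caps, but the cold suppresses that active rearrangement.

My concern is that a blocking step is assumed complete because it used a large nominal excess. When only some of a blocker's units bind efficiently, those can be exhausted with many sites still open. Anything added afterwards finds room, whether or not it recognises a different place.

Here the first suspension would probably lose its best-coated beads while the membrane still had gaps. The second colour would arrive with its own untouched supply of good binders and could fill them. Thoroughly intermingled antigens could thus be reported as segregated, so the proposed result would not support the conclusion.

One incubation with such beads can reach only about half of capacity, even though around 95% remain unbound. The applicants should load the first colour repeatedly. For a million cells in 100 µL of PBS with BSA, they should incubate for 30 minutes, pellet at 300 × g for 10 minutes and replace the supernatant with fresh beads. Three rounds is a reasonable start, with antigen-negative cells tracking background. The second colour should go on only when a further fresh dose of the first adds nothing.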